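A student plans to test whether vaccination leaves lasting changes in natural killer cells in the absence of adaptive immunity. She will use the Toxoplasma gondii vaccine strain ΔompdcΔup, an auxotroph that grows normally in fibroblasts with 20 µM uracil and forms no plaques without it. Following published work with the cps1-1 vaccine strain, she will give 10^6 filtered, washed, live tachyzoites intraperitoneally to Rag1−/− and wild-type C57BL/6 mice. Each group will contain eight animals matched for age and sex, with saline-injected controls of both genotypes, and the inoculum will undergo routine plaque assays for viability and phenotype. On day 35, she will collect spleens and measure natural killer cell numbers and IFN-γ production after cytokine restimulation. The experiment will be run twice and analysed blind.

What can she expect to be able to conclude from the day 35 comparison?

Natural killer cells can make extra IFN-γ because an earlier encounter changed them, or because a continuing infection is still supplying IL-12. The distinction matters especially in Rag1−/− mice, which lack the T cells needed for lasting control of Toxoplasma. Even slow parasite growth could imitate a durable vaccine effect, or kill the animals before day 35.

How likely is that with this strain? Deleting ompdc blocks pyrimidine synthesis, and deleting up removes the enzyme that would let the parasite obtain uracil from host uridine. Neither deletion stops it from salvaging free uracil, so how little is enough? She knows only that 20 µM supports normal growth and that zero gives no plaques. Slow division could begin far below 20 µM, within reach of the traces a mouse supplies. That would require no reversion, and her routine plaque assays would miss it. The cps1-1 precedent offers limited comfort, because a strain with a different lesion may need much more uracil.

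Wild-type mice should control a slowly dividing population. Rag1−/− mice given a million tachyzoites may not, so there is a serious risk that they will die before day 35 and leave her with no comparison. Any survivors could still be infected, making altered natural killer cells uninterpretable as a lasting effect.

She should not count on a conclusion from this design. I would first follow a small group of each genotype at this dose for the full 35 days, with humane endpoints, and count peritoneal parasites in companion animals through the second week. Rising burden or illness would call for a more stringent auxotroph.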